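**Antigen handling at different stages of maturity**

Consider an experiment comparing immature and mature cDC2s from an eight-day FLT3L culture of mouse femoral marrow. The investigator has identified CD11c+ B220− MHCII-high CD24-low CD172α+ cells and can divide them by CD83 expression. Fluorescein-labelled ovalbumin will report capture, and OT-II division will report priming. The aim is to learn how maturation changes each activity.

CD83 becomes a useful guide only after CD115+ CX3CR1+ cells have been set aside. These DC-lineage precursors can fill half the starting gate. Because they lack CD83, they concentrate in the supposedly immature fraction, where their heavy antigen capture and feeble priming imitate an effect of maturity.

Stain on ice, gate live singlets, and define CD115 and CX3CR1 positivity with fluorescence-minus-one controls. From the starting gate, collect three fractions: double-positive precursors, double-negative CD83− immature cDC2s and double-negative CD83+ mature cDC2s.

Compare capture in each after one hour at 37°C and 4°C. To assess priming, expose the culture to 100 µg/mL ovalbumin for 30 minutes before washing and sorting. Culture a dilution series of each fraction with 25,000 naive OT-II cells for three to five days, checking survival because precursors persist poorly.

True cDC2s capture modest amounts and prime CD4 cells strongly at both stages, although mature cells are much better at priming CD8 cells. Determine the fraction sizes locally, since existing estimates reflect one laboratory's C57BL/6 cultures.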